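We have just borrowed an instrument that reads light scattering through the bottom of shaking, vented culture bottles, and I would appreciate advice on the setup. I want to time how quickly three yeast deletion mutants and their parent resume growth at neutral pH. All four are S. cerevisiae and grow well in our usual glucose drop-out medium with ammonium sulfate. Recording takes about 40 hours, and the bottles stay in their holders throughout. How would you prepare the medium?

Most people would reach for plenty of buffer, but that distorts the very delay you want to time. At pH 7, citrate-phosphate produces a long lag even at around 35 mM. Tris at 100 mM slows growth and still fails to stop ammonium cultures from turning acidic.

Tackle the acid at its source by dividing the nitrogen between ammonium sulfate and urea, at 2.5 g/L apiece. Ammonium pulls pH down while urea nudges it up. Keep both, because cells given only urea may start late and grow slowly.

Make up the rest with 1.7 g/L nitrogen base free of ammonium sulfate and amino acids, 20 g/L glucose and your drop-out mix. To each liter, add 16.5 mL of 1 M Na₂HPO₄ and 1.8 mL of 1 M citric acid. Correct to pH 7.0 and sterilize by filtration to protect the urea.

Your mutants and bottles are untested, so rehearse against unbuffered standard medium, with spare bottles for early, middle and final pH readings. A decline approaching half a unit is normal. If lag lengthens, reduce the buffer.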